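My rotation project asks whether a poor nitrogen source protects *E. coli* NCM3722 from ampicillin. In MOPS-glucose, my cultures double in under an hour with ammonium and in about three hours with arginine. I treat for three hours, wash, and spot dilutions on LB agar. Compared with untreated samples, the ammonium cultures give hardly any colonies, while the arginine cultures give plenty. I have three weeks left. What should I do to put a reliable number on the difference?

Spend the time counting survivors in liquid, with ammonium cells recovering in ammonium medium and arginine cells in arginine medium. Your nearly empty spots may not mean that nearly everything died in the flask. Fast-grown cells can emerge from ampicillin with damaged walls, able to recover in their own medium but unable to form colonies on LB. Plates can miss well over nine in ten of them while missing few slow-grown survivors, which greatly exaggerates protection.

Here is a most probable number (MPN) plan.

1. On treatment day, sample each flask just before adding drug and again at three hours. Wash, then return each sample to its starting volume in its matching antibiotic-free MOPS medium.
2. Fill 48-well plates with 450 µL of that medium per well. Carry 50 µL along each of six rows, discarding 50 µL at the end. Add further dilutions if the last wells might contain cells.
3. Spot the same suspensions on LB as usual.
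4. Incubate the wells at your growth temperature and guard against drying. Lag plus 28 doublings means about four days for arginine. Score only when no new wells are clouding.
5. Enter the scores in an MPN calculator, or solve Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ. Here λ is viable cells per mL, pᵢ of nᵢ wells grew, and vᵢ is the original sample retained, starting at 0.045 mL and falling tenfold per step.
6. Divide treated by pretreatment MPN, and compare those fractions between nitrogen sources.
7. Check MPN against the spot count separately for each source. They should agree before treatment. If a gap opens unequally afterward, report the MPN comparison.

Six rows give 95% limits of about threefold either way per count, so start independent cultures in parallel and add rows if the effect looks modest. This bias has not been mapped across strains or nitrogen sources, which makes step 7 your test of it. If a microscope is free, also watch washed survivors regrow.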